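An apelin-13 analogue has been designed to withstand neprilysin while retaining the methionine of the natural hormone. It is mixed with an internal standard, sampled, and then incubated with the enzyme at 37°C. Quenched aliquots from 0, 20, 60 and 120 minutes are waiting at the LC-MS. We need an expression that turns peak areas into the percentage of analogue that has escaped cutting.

Each starting molecule ends up unmodified (U), oxidized but full length (O), or cleaved. The uncleaved amount is therefore U + O. Since O can approach half the total within two hours, U alone can greatly exaggerate cleavage.

Each oxygen shifts an ion of charge z by 15.999/z, so record those ions too. Assuming similar signals per mole, areas add:

R = (unmodified area + all oxidized areas)/internal standard area.

Hence, percent uncleaved = 100 × R(t)/R(0).

Because O may depend on the enzyme preparation, measure it in every aliquot. An enzyme-free control cannot reliably supply it.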